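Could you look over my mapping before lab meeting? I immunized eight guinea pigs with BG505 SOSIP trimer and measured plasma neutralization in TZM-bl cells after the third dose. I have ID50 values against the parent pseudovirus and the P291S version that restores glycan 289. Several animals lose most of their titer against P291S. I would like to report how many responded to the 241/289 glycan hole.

Hold that count, because P291S also blocks antibodies to the neighboring C3/V4 epitope. Run S241N, P291S and T465N separately, alongside mutants at 339, 392, 357–360 and 396. Flag titers below half the parent's.

S241N loss with C3/V4 mutants tolerated supports the hole, although fusion-peptide antibodies can behave similarly. Loss at 357–360 or 396 establishes only "C3-region." Added dependence on glycans 339/392, with S241N tolerated, favors C3/V4. Added T465N loss, with S241N and P291S tolerated, favors C3/465, though that distinction is unproven. Leave animals affected only by P291S unassigned.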